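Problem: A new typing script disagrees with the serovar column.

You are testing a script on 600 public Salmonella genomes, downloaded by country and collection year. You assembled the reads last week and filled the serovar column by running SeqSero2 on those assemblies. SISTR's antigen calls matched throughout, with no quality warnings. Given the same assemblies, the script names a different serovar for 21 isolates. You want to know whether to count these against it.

Count them as disagreements and investigate the script.

The comparison column needs suspicion when it has been copied from a database's precomputed serovars. Those calls may not reproduce in a local run of the same program, and a new tool can then be blamed for the difference. Here you generated the column yourself from the very assemblies the script read, and a second antigen caller agrees. Stored serovars played no part in either selecting or labelling the genomes, so repeating the run or building trees to audit them would add nothing.

Calculate agreement in the usual way, as matching calls divided by isolates compared. That is 579/600, or 96.5%. Give the figure for each serovar too, since a common one can hide poor performance on a rare one.

List the 21 conflicts by expected serovar, reported serovar and differing antigen. If one pairing recurs, inspect the script's reference alleles, match thresholds and name table for that pair. Rerun the whole set after any fix. Report the result as concordance with SeqSero2, since both sides are predictions from sequence.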